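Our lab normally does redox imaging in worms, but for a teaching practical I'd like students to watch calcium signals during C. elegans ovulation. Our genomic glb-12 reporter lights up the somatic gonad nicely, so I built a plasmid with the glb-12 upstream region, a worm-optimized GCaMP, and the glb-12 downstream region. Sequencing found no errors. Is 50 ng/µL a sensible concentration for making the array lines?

Best answer: That concentration is right, but the plasmid alone is likely to leave your students with nothing to watch. Swapping in GCaMP removed the glb-12 introns, and those flanks need them to work in the somatic gonad. Any synthetic introns in your optimized GCaMP won't fill that role.

Happily, the introns can travel as separate DNA. Run three PCRs on genomic DNA, for intron 1, introns 2 plus 3, and intron 4. Clean up the products and put each into your mix at 2–6 ng/µL, with myo-2p::mCherry at 2.5 ng/µL. They probably act by landing near the promoter as the array assembles, though that is unproven.

Experience with this is limited to linear PCR constructs. If your circular plasmid expresses poorly, amplify the cassette and inject that with the fragments, or clone the introns in.

Before class, compare ten or more worms across several lines with your genomic reporter and fragment-free lines. A red pharynx only shows that the array is present, so hand out animals with visible GCaMP in the somatic gonad.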